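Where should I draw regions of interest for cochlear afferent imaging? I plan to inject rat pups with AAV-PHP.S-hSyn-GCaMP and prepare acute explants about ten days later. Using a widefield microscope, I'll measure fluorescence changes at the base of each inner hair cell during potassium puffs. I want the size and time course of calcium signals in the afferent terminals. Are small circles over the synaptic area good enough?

They may be, but first find out which cells contain GCaMP. Your circles will collect light from hair cell bases as well as terminals, and potassium depolarises both. In gerbils, an AAV-PHP.S-hSyn opsin-reporter labels most inner hair cells after neonatal injection. Your species and construct differ, so take that as grounds for testing your own preparation.

This gerbil recipe is a reasonable starting point, though thin sections may serve equally well.

1. Collect about three ears injected at your planned dose, age and route. Add one from an untreated rat, because vector can spread to the other ear.
2. Fix for 1 hour in 3.7% formaldehyde, then decalcify for 7 days in 0.12 M EDTA.
3. Cut 220 µm vibratome sections perpendicular to the modiolus. Keep one per turn containing inner hair cells and their neurons.
4. Incubate for 72 hours at 4°C with antibodies against GFP (1:500, to detect GCaMP), parvalbumin (1:200, for neurons) and calretinin (1:500, for inner hair cells). Apply secondaries for 48 hours, then clear.
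5. Acquire 30 µm stacks. Confirm cell identity by shape and position, and measure within hair cell bodies, away from the terminals.
6. Count every inner hair cell, scoring it positive if its signal exceeds the non-neural background mean plus two standard deviations.
7. Confirm that neurons are labelled and the row is complete. Failed delivery or extensive cell loss makes a negative result uninformative.

If the row is intact and negative beside labelled neurons, use your circles. If it is positive, describe the signal as coming from both cell types. Because you need terminals alone, your next move would be to test a tenfold dilution, which may or may not help, and repeat the count. Keep that dose if it spares hair cells and leaves enough labelled afferents to image. Otherwise, switch capsid or cassette.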